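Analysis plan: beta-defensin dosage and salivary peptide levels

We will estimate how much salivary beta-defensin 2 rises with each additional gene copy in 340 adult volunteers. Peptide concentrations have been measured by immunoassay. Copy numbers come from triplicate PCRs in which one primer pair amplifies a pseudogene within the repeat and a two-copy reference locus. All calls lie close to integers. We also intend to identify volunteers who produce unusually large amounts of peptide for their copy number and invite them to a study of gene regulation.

These calls arise by counting the copies that the primers can amplify. A primer-site variant, especially likely in a pseudogene, can hide a whole copy in every replicate. An undercounted volunteer could therefore look like a high producer and distort the slope.

Before fitting the model, we will retype the cohort, including cleanly clustered samples, by multiplex ligation-dependent probe amplification at several functional genes in the repeat. We will investigate calls that are one lower by PCR and select volunteers using confirmed counts. Until then, a three will be recorded as "3 detected, 4 not excluded."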